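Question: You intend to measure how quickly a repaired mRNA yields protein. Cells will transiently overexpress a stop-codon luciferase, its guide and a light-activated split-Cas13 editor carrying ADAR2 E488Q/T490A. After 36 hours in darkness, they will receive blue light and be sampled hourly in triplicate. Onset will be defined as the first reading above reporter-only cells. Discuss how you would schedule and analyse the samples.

Model answer: The clock starts at induction, although the working component accumulates long beforehand. Machinery deprived of its activator often runs slowly anyway, and high abundance makes that count. Thus a high-copy T7 plasmid can express protein in E. coli lacking T7 polymerase, possibly through the host's own enzyme.

Here darkness withholds recruitment, but the deaminase has 36 hours to act. Luciferase may exceed the threshold before the lamp comes on, making onset appear instantaneous however closely we sample.

Overexpressed hyperactive ADAR2 repairs the stop codon with no guide at all. It accounts for most dark signal, with only a small addition from the guide, and E488Q/T490A heightens both leak and induction. I would therefore schedule a pilot comparing deaminase variants at matched expression, with guide-free controls, before considering shorter guides. Using the best light-to-dark ratio that gives sufficient editing, I would sample complete dark controls at time zero and every hour, and define onset as divergence from them.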